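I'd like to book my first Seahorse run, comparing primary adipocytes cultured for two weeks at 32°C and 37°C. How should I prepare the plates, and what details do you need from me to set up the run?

Plan to assay both groups at both 32°C and 37°C. Warming cool-adapted adipocytes can hide a higher maximum and make reserve look depleted, so 37°C alone may mislead. Compare groups within each assay temperature, after about 90 minutes there without CO2. The cooler run needs advance setup, and cartridges need overnight hydration.

Use two coated Seahorse plates per culture temperature, seeded from the same preparation, and run matching assays back to back. For XF96, start with 5,000 to 10,000 precursors per well and differentiate in place, with at least eight wells per group and cell-free corners. Watch for evaporation, change medium gently, and seed spare plates for FCCP titration (0.5 to 4 µM) in each condition.

Please send me your dates, species and depot, donor number, medium, treatments, normalization method (I suggest nuclear counts) and main question. Are these attached cells or floating mature adipocytes? Floating cells need immobilizing and a pilot run.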